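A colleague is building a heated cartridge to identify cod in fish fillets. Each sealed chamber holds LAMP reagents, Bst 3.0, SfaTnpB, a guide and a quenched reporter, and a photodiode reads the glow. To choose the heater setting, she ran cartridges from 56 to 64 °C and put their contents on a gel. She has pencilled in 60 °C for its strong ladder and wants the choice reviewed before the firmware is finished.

Rerun complete cartridges from 42 to 54 °C in two-degree steps, ranking them by photodiode signal above matched no-template chambers. One activated nuclease cuts many reporters, so product too scarce for a gel can still be detected. Choosing by ladder favours heat at which the reporter may stay dark, even where SfaTnpB works alone. Dilute the primers and polymerase if they suppress cleavage, then retest the cooler settings on dwindling amounts of cod DNA. Expect roughly 46–48 °C, but verify that in your cartridge, because few primer sets support it.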